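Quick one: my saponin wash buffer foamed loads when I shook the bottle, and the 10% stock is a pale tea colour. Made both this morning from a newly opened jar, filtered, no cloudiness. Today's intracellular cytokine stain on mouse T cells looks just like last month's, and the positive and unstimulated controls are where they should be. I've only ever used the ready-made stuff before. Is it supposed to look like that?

Yes, that's exactly how it should look. Saponin is a soap-like plant extract, so it foams enthusiastically, and a 10% stock is normally pale yellow to tea brown because of other plant material that comes along with it. Ready-made buffers often look paler simply because they are more dilute. With a clear solution, controls in the right place and staining that matches last month's, you have good evidence that it's working, and you can use today's data.

Carry on with the same recipe. The usual working strength is 0.1% in PBS with 0.5 to 1% BSA or a little serum, although some protocols go up to 0.5%. Keep it in both the intracellular antibody mix and the washes, because the permeabilisation is reversible, then resuspend in ordinary staining buffer for acquisition. Mixing by gentle inversion will spare you most of the foam, and any that forms will settle if you leave it standing.

Store the filtered stock at 4°C for a few weeks, or freeze aliquots at minus 20°C for longer. Unlike many commercial buffers, yours has no preservative unless you added one, so make the working solution fresh and discard any that turns cloudy or grows anything. Note the lot number as well, since colour and potency vary between batches, and a quick side-by-side stain is worthwhile when you eventually open a different one.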